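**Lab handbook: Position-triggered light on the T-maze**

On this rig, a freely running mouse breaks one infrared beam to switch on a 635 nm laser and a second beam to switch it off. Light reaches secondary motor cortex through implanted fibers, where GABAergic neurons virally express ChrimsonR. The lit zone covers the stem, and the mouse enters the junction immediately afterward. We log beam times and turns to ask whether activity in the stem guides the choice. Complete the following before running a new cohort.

1. Begin at 10 Hz with 2 ms, 2 mW pulses. Circuit suppression can far outlast channel and synaptic decay, so this may suffice.
2. Record awake at 5, 10, 20 and 40 Hz, because the starting values rest on limited evidence.
3. Keep the lowest rate at which 1 − (train firing / baseline firing) approaches one. Faster trains can leave cortex inhibited at the junction, making a turning deficit look like a stem effect.
4. Confirm that recovery takes only a small fraction of the junction crossing. Tapering addresses rebound and cannot guarantee this.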